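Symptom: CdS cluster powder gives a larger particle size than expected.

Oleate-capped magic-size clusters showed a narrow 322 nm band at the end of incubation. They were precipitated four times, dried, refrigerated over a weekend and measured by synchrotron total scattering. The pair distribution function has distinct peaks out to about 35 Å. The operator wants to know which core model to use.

The usual response is to fit a bigger core, but that assumes the powder still contains only clusters. Oleate-capped clusters can partly turn into regular quantum dots during purification, even when the starting spectrum is clean. Sharp correlations should die out by 10–20 Å, so suspect dots here. Refrigeration may also have changed the isomer.

Remedy:

1. Resynthesize with phenylacetic acid replacing oleic acid in the cadmium precursor. This is the most important change, as these clusters withstand purification better, for reasons not yet established.

2. Adapt the oleate recipe to phenylacetate's solubility and reactivity. It heats cadmium and elemental sulfur at 4:1, with 30 mmol/kg sulfur in octadecene, under nitrogen for 20 minutes at 180 °C. End heating before dots form.

3. Let the band grow to a plateau. With oleate, 60 °C yields the 322 nm isomer, whereas roughly 20 hours at 4 °C yields the 311 nm one.

4. Test the workup on an aliquot. Compare an aprotic antisolvent with the usual 3:1 isopropanol to toluene by volume, since alcohol can promote the 311 nm isomer. Check absorption before washing, between washes and after drying. The band should hold its position and roughly 10 nm width, with nothing new at longer wavelengths. Wash only enough to remove free ligand.

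5. Dry rapidly under vacuum and measure without delay, controlling temperature throughout. Solid samples can go from 322 to 311 nm at 15 °C and return at 50 °C. Set the allowable storage time by timing your own batch.

6. After scattering, repeat the spectrum and confirm that the distant correlations are gone. Expect peaks near 2.46 and 4.15 Å from either isomer. Differences lie mainly at 5–17 Å, with the 8 Å feature split only in the 322 nm form.

This remedy rests on qualitative evidence, and results differ among labs, so verify it locally. Concentrated oleate syntheses with aprotic washing are acceptable if they pass the same tests.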